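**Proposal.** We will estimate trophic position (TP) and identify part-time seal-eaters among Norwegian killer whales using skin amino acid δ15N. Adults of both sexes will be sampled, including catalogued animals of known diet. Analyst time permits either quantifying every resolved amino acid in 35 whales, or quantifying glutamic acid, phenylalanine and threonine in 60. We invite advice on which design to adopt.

**Review.** The second design commits in advance to a few markers established in other species or tissues. If their responses don't transfer, additional specimens cannot repair the bias, and there are no other measurements to turn to.

All three are doubtful here. Glutamic acid and phenylalanine diverge too little per trophic step, leaving killer whales near TP 2, and threonine is no dependable reserve in skin. The authors would risk sixty underestimates with the part-time seal-eaters still hidden among them.

I recommend the first design. It includes proline, from which TP = 1 + (Pro − Phe − 3.1)/4.5 gives realistic estimates in Norwegian killer whale skin. Support across laboratories is inconsistent and species can be misranked, so the first milestone should be agreement with the catalogued diets. Comparisons should remain within this population and tissue, where much of the error is shared.

Part-time seal-eating needs a separate analysis. The authors should cluster untransformed alanine, aspartic acid, glutamic acid, glycine, leucine, lysine, phenylalanine, proline and serine, with Euclidean distance and complete linkage, and let the catalogued animals identify the clusters.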